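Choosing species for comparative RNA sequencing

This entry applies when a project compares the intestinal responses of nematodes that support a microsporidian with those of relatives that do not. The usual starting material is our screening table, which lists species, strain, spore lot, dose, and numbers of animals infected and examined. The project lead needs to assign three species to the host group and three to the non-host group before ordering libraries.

1. Look up each lot's storage history. Spores held at −80°C can stop infecting marginal hosts while still infecting the permissive control, so the table may put true hosts in the non-host group.
2. Accept all positives, because observed infection establishes susceptibility however the spores were kept.
3. Retest every proposed non-host with never-frozen spores, purified from live cultures and plated the same day. This step matters most. Prepare larvae beforehand, since no safe storage period is known.
4. Use two or more strains per species, matched doses and an additional higher dose, because strain and dose can also affect the outcome. Include permissive and spore-free controls to reveal outright failure and contamination.
5. Look for meronts and spores after 72 hours at 23°C, and inspect negatives at 120 hours to catch slow infections.
6. Label species infected only by fresh spores as weakly susceptible. Exclude them from the non-host group, where they would blur the expression contrast.

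Step 3 is a precaution based on limited evidence. To check it locally, assay one lot before and after storage on your least susceptible host.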